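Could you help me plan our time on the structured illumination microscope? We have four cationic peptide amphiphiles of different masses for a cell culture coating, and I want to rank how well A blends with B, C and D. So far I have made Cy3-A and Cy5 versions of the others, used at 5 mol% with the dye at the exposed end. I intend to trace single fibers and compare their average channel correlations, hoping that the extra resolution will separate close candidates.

Plan first for a dye swap. Trading Cy3 and Cy5 between partners can move the average correlation and reshape its distribution, even with sparse labels remote from the β-sheet region. The dyes probably disturb each monomer's assembly differently, although that explanation is unproven. Sharper images and more fibers would not remove such bias.

1. Make Cy5-A and the Cy3 versions of B, C and D. Your eight conjugates will give six co-assemblies, covering each pair both ways.

2. Combine monomers in hexafluoroisopropanol, dry them and dissolve them in dilute acid. Add base slowly until circular dichroism (CD) near 220 nm levels off. Work at that plateau, since residual micelles distort CD and exchange readings.

3. Compute each fiber's normalized cross-correlation at zero shift, and plot the assignments separately. If the swap changes the order, or moves means about as much as the pairs differ, use the images only to spot self-sorted fibers or large blocks. Averaging the assignments is no dependable correction.

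4. Record plateau CD for unlabeled blends at several ratios and constant total concentration. Calculate θmix − [xθA + (1 − x)θB], where x is A's mole fraction and θA and θB are the signals of pure A and its pure partner. A deviation exceeding replicate error suggests mixing. Additivity suggests segregation, provided the pure signals clearly differ.

5. Dilute unlabeled 1:1 blends and each pure polymer 100-fold into D2O, confirming that fibers survive. Track each monomer's fully deuterated fraction by mass spectrometry from minutes to days. Fit f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), with a as the fast fraction. Mixed partners approach similar kinetics, whereas segregated partners stay distinct even if both slow. If A is the fast monomer in several segregated pairs, greater slowing of A suggests less segregation.

Rank the partners where CD and exchange agree, and do so qualitatively, because neither gives block length. Cite the microscopy as support if both assignments reproduce that order.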